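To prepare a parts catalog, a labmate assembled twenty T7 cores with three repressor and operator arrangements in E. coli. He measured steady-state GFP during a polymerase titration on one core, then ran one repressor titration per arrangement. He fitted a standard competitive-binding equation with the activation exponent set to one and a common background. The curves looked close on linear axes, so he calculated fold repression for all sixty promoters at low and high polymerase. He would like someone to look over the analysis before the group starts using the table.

The table probably overstates repression, most of all for strong cores at high polymerase. His equation sends every promoter to the same background at saturating repressor. Real T7 promoters level off higher, with a leak proportional to drive, and linear axes hide the mismatch. Fitting a constant floor would not solve this, because tenfold more drive gives roughly tenfold more leak above background.

He should use:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, with x = T/K_A.

Here T and R are polymerase and repressor levels. The maximum α, background β and exponent m are shared for the polymerase. Each core has its own K_A, and each repressor and operator arrangement has its own K_R, n and δ. The δx term must stay linear and outside the fraction, so that it keeps rising after activation saturates.

1. Calibrate T and R by expressing a reporter from the same inducible cassettes.
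2. Measure all sixty promoters without polymerase. Operators and junctions occasionally create host promoters, so redesign those constructs or add their activity to β.
3. Refit the repressor-free polymerase titration for α, β, K_A and m. Let m vary, expecting something near 1.3.
4. For each arrangement, titrate repressor at fixed, fairly strong drive until output clearly plateaus. Confirm that R is still rising there, since a saturated inducer can imitate a floor. Take K_R and n from the transition, and δ = (floor − β)/x from the plateau.
5. Determine each remaining K_A from unrepressed output at subsaturating polymerase, and recalculate the table.
6. Test saturating repressor with a very different core and a second polymerase level. For each arrangement, floor minus β against x should follow one line through the origin. Compare predictions with measurements on log axes. The polymerase check matters because that transfer has less support.

The catalog should note that δx is empirical and its mechanism is unconfirmed. Changing operator number, operator position or polymerase type requires refitting. Users should not assume that the parameters hold for σ70 promoters, or where numerous binding sites deplete free regulator.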